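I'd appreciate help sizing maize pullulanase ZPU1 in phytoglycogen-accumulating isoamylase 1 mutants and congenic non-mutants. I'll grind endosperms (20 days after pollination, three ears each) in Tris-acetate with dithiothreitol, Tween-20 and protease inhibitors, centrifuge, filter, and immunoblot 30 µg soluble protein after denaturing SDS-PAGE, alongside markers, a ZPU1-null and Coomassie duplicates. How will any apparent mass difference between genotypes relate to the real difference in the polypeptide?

ZPU1 begins as a soluble plastid enzyme of roughly 100 kDa, and grinding releases it along with whatever glucan is present. Centrifugation removes starch and debris, possibly taking some bound enzyme with them. That would change band intensity, but it would change apparent size only if a distinct form were selectively lost, which nothing here suggests. Proteolysis could shorten the released protein, although cold handling and inhibitors make complete, genotype-specific clipping unlikely.

Phytoglycogen largely survives centrifugation and filtration, so the mutant sample carries a potential ZPU1 ligand into the loading buffer. To retard the band by binding, it would have to stay attached during electrophoresis. That is plausible in a native gel, but glucan binding requires a folded protein, and heating in SDS with reductant destroys the binding sites. Pullulanase also hydrolyses its substrate without leaving a lasting covalent adduct. The SDS-coated polypeptide therefore enters the gel, while the huge, uncharged glucan particles mostly remain at the well.

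The remaining possibility is a bulk effect, since a lane might receive very roughly a few hundred micrograms of polysaccharide. This could cause streaking or uneven entry, but it would affect neighbouring proteins too and show on the Coomassie duplicates. Transfer and detection then affect signal strength without moving the band, and the null identifies which band is ZPU1.

Any apparent mass difference between sharp bands in undistorted lanes should therefore reflect a real difference in the polypeptide, and identical polypeptides should comigrate. The practical resolution is roughly 2–3 kDa on a well-run 7.5% gel, so smaller changes could be missed. A truncation should shift the band approximately in proportion to the mass lost, whereas a modification such as phosphorylation can shift it by more than its actual mass. A small shift can be confirmed by mixing the two extracts and looking for a doublet.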